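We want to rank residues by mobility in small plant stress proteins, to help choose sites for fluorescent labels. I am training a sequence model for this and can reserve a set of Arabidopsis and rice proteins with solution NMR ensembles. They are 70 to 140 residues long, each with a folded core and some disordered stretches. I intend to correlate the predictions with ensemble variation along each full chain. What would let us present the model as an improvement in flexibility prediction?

You need to show that it outperforms a three-level ranking of predicted secondary structure, with coil above strand and strand above helix. On short, partly disordered chains like yours, that ranking earns a positive correlation by itself, and IUPred, DISOPRED3 and PROFbval are not significantly better. Your planned analysis could therefore look convincing with no improvement behind it.

1. Keep the reserved proteins out of all training and tuning.
2. Slide a 10-residue window along each ensemble. Superpose the models separately for each window and calculate the RMSD. Give each residue the average over the windows containing it.
3. Run PSIPRED on each sequence, and convert helix to 1, strand to 2 and coil to 3. Use the predicted states even though you have structures, so that both competitors start from sequence.
4. For each protein, calculate one Spearman correlation between your model and the RMSD profile, and another between the three-level ranking and that profile.
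5. Subtract the second from the first. Report the median of these differences, a confidence interval from resampling proteins, and a Wilcoxon signed-rank test. Your claim rests on this step.
6. Control for predicted disorder and distance from the nearest terminus as well, for example by partial rank correlation. The baseline has not been compared directly with these controls, so keep both.

Set your expectations accordingly. Good sequence methods such as DynaMine beat the ranking with medians a little below 0.5. About 0.7 is a practical upper reference even for simulation from an experimental structure, though single proteins can score higher.

If you win clearly, write that the model ranks ensemble spread better. Do not say that it has learned loop dynamics, because just telling tails from other coil could produce that win. If there is no clear win, claim no advantage, and enlarge the reserved set if the interval is wide.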